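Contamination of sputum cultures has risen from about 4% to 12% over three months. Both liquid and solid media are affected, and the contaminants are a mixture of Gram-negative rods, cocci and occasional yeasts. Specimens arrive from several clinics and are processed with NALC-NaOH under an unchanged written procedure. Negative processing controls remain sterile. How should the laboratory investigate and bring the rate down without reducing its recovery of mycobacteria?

Mixed flora on both media with sterile controls suggests overgrown specimens or weakened decontamination. I would suspect transport first.

1. Break down contamination by clinic, transit time, operator and reagent lot. Clustering by clinic or delay implicates collection or transport, while a rise everywhere suggests processing or a shared courier.

2. Restore refrigeration and prompt delivery, ideally within a day and at most three. Refresh collection instructions.

3. Titrate the NaOH and prepare fresh reagents. Equal volumes of 4% NaOH and 2.9% citrate give 2% working NaOH, or 1% with the specimen. Add NALC at 0.5% daily.

4. Watch processing, since practice drifts. Check for equal volumes, complete liquefaction, inversion to wet the whole tube and a full 15 to 20 minutes of contact. Check PANTA too, although it cannot explain the solid media.

5. If contamination persists, compare 1% with 1.25 to 1.5% final NaOH on split specimens before switching. Avoid lengthening exposure. Meanwhile, reprocess contaminated broths that contain acid-fast bacilli and consider adding a selective slope.

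Aim for 3 to 5% on solid media, allowing up to about 8% in liquid. Track culture yield from smear-positive diagnostic specimens, time to positivity and NTM recovery. Deterioration in these, or contamination below 2%, suggests overtreatment.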